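A hasty reader would call a yeast mutant inactive in self-digestion because its reporter enzyme stays near background in rich medium. Yet digestion can be under way, with rapid division probably diluting the activated enzyme. Arresting division lets the signal build.

Similarly, a receptor for the cytokine IL-10 is rarely seen in compartments bearing the autophagy marker LC3, probably because its visits are brief. Slowing traffic and breakdown reveals substantial overlap. In both cases, the amount present depends on departures as well as arrivals.

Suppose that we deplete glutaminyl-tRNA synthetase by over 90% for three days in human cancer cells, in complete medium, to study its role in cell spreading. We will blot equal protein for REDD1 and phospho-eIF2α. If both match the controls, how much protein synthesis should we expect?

Here too, a level is standing in for a rate that it cannot determine.

| Case | Level seen | Rate wanted | Removal |
|---|---|---|---|
| Yeast | Active enzyme | Self-digestion | Dilution |
| Receptor | Overlap | Delivery | Onward traffic |
| Knockdown | REDD1 | Translation | Degradation |

Answering "a normal amount" risks an overestimate, unlike the first two cases. Synthesis could be intact, or down about 70% with both blots unchanged. The reason is unknown, so blocking removal is no assured fix.

Measure each knockdown with a two-hour [³⁵S]methionine/cysteine pulse on day three, comparing background-corrected, acid-precipitable counts per cell with non-targeting controls. If synthesis drops, impose a matching deficit with cycloheximide for three days and test whether it reproduces any change in spreading.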